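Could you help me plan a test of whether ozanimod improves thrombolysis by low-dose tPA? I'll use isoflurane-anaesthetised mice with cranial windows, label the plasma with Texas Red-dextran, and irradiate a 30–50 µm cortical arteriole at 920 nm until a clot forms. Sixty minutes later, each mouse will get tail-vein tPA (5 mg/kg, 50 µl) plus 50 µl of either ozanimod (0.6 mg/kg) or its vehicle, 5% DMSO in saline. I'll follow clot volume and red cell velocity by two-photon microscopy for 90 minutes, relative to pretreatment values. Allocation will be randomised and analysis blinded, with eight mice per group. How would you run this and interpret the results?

Each mouse receives only 2.5 µl of DMSO, roughly 0.1 g/kg, so little effect on the clot is expected. Laser-induced clots can shrink spontaneously, but both randomised groups share that tendency, the DMSO and the tPA, so none of these would mimic an ozanimod effect.

Run it as planned. Confirm occlusion just before dosing, keep temperature and anaesthesia steady, and image about every ten minutes at low power. Compare clot volume curves with the mouse as the unit, and use absolute velocities where pretreatment flow is zero. Greater clot shrinkage with better flow than in vehicle controls would mean that ozanimod improves thrombolysis with low-dose tPA in this model.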